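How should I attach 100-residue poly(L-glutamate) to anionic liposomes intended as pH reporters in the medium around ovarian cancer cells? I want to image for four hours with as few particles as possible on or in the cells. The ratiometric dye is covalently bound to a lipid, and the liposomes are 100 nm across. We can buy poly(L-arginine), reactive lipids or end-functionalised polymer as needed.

Leakage from the interior is the usual concern with sensor liposomes, but your dye is fixed to the membrane.

What matters more is that you have chosen a coating material without choosing its arrangement. One polymer can be either adhesive or protective. Draped over a surface, it probably exposes many binding groups together, whereas a dense stand of upright chains probably holds cells away.

For poly(L-glutamate) in one ovarian cancer line, adsorption over poly(L-arginine) gives roughly ten times the association of bare liposomes. Dense end-grafting gives roughly a tenth, although both coats are negative. Layering would thus draw your sensors to the cells, where any that entered acidic endosomes could make the medium seem more acidic than it is.

For your purpose, the shield is what you want. End-graft at about 0.15 weight equivalents of polymer to lipid, and go no higher, because discs or micelles form. Incubate grafted and bare liposomes with your cells at equal doses, wash, and compare a pH-insensitive signal after correcting for autofluorescence and brightness. The graft should come out well below bare. Repeat that comparison if you substitute another polyanion, since anchored hyaluronan can raise uptake in CD44-rich liver cancer cells.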